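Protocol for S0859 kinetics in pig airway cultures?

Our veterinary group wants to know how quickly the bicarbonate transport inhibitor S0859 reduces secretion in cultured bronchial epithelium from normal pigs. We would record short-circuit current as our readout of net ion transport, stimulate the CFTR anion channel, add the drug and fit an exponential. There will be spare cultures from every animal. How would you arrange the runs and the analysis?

**Best answer:** Spend the spares on checking the start of the response. In human bronchial cultures, S0859 causes a small, short rise before the fall, and excised mouse trachea also gives a transient. If your pig cells do likewise, a fit from addition will combine opposing responses and can give a misleading rate.

Plot secretion as positive. Treat the spares with amiloride to stop sodium absorption, 10 µM CFTRinh-172 to block CFTR, 100 µM CPT-cAMP as the stimulant, and bumetanide to stop chloride uptake. Then add S0859 or solvent alone. Treat test cultures the same way, but save CFTRinh-172 for last and wait for a steady current before S0859.

Let the traces guide you:

1. If the blocked drug and solvent traces match, and test traces have no early rise, fit normally after mixing.
2. If there is a transient, time it and first try fitting after it finishes. If the blocked trace comes back to baseline, you could try subtracting that response instead. This is approximate, since blocking CFTR may alter its size.
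3. If the blocked trace ends below baseline, subtraction would discard real inhibition. Skip the early window or use the plateau. Watch for this outcome, because S0859 still inhibits current in CFTR-knockout pig bronchial cultures.

Fit I(t) = I∞ + A·exp(−t/τ). Here I∞ is the final plateau, A is the decaying amplitude, and τ is an apparent time constant that includes drug access.

For plateau inhibition, divide the S0859 drop by total CFTR current, which is the stimulated current before bumetanide minus the current left after CFTRinh-172. With outcome 3, give the absolute drop, since some of it is independent of CFTR.

Trimming and subtraction aren't established ways to recover kinetics, so follow either with a fit that starts later. If τ holds, report it. If it drifts, or the transient occupies most of the decline, report plateau inhibition alone.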